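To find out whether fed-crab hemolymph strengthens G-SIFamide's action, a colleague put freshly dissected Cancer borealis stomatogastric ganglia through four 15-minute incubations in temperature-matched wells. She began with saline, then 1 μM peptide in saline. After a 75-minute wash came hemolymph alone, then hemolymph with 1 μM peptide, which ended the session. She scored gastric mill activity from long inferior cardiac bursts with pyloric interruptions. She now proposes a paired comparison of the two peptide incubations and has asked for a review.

Data like these arise when one ganglion supplies both a reference response and a test response, so the later recording reflects its own treatment plus anything left over from earlier ones. Pairing works provided the earlier treatments leave the circuit responsive.

With G-SIFamide, that condition fails after peptide in hemolymph or after 10 μM in saline. A single such exposure blunts gastric mill activation for hours, although the pyloric rhythm still speeds up. Had she followed fed hemolymph plus peptide with an unfed equivalent, the last response would have been misleading, and separate ganglia would have been required.

Here, the only earlier peptide dose was 1 μM in saline, which does not detectably desensitize the circuit. The peptide-hemolymph mixture came once and came last, so nothing was measured in its aftermath.

She should proceed as proposed. For each incubation, omit the opening minute and calculate the fraction of four 200-second segments that are rhythmic. Subtract each ganglion's peptide-in-saline fraction from its peptide-in-hemolymph fraction, and apply a paired test, such as a sign test, across ganglia. Reporting the hemolymph-only scores alongside will show whether the added peptide was needed.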